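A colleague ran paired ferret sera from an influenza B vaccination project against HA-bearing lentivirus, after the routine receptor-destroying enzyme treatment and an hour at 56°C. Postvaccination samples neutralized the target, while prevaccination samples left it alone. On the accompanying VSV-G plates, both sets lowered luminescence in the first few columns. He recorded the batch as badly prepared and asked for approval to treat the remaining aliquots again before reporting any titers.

Failing this batch would blame the preparation for something properly treated ferret serum can do, which is to neutralize VSV-G nonspecifically. Repeating the treatment could use up the aliquots and give the same curves. The prevaccination samples already argue against general inhibition, because they spare the HA virus.

I recommend one small run instead. Take several serum pairs through the whole dilution series against VSV-G and RdPro, a modified feline RD114 envelope, keeping the cells, backbone, and treatment unchanged. Express each background-subtracted signal as a percentage of that virus's background-subtracted no-serum signal.

If RdPro holds near 100% without a trend while VSV-G drops, the effect is probably peculiar to VSV-G. Report the HA titers and adopt RdPro. If both drop, look for cytotoxicity or a general inhibitor. If RdPro is unavailable, calculate titers against no-serum wells and use the paired early bleeds as evidence of specificity.

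Little is known about how common or strong this inhibition is, and RdPro has had little testing, so base future acceptance limits on this run.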